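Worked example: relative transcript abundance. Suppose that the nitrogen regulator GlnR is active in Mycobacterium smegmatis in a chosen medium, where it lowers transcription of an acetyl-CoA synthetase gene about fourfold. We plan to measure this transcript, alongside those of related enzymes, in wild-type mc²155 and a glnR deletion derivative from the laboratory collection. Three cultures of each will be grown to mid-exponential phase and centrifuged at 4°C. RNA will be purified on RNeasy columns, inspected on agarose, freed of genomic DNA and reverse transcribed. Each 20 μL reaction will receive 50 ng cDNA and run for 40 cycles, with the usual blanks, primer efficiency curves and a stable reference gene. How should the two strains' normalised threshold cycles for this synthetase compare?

Deleting glnR should relieve repression, giving about four times as much synthetase transcript. With amplification near 100% efficiency, each cycle doubles the product, so fourfold more template reaches threshold log₂(4) = 2 cycles earlier.

Could the deletion strain carry something else that alters this, such as a disturbed neighbouring gene or an unrelated mutation? To change the prediction, that defect would have to affect this particular transcript substantially, for example by disrupting acetate metabolism or its regulation. Nothing here suggests such a defect, and the fourfold repression by GlnR is our starting premise, so we are not relying on the mutant to establish it. Harvesting both strains in mid-exponential phase limits differences in growth stage, and the stable reference gene corrects for cDNA input.

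The straightforward expectation holds. Taking ΔCt as target Ct minus reference Ct, a wild-type value of 6, for illustration, would become about 4 in the mutant. The deletion strain's normalised threshold cycle should be about two cycles lower, giving ΔΔCt ≈ −2 and roughly fourfold higher expression.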